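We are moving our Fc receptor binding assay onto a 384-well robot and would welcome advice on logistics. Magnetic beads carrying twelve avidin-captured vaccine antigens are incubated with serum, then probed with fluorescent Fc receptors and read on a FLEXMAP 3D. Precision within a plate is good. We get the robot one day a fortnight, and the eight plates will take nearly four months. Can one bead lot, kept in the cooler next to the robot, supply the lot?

One lot will do, provided you store it at −80°C in portions that are thawed only once. In the cooler, avidin-captured antigens are especially liable to drift, some upward and some downward, beyond the reach of a plate-wide adjustment.

1. Directly after loading and blocking, put each region into PBS (pH 7.4), 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide.
2. Fill each tube with 384 × 500 × 1.25 = 240,000 beads, or more if the robot's dead volume demands it. Include spares.
3. Freeze them at once in darkness, leaving one tube per region at 4°C.
4. A day later, compare thawed and chilled beads using triplicate positive serum titrations and your Fc receptor probes. Look for overlaid curves and between-condition CVs generally under 10%. Prepare failing antigens fresh in smaller lots.
5. On robot days, thaw, resuspend and pool one set, and include freshly thawed control serum.

Six months is a practical ceiling without a published time course behind it, so track each antigen's control signal in its linear range and investigate any trend.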